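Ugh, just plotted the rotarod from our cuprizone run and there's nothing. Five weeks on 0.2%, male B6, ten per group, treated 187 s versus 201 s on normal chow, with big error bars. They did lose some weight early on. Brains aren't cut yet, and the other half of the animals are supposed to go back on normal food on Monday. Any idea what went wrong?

Quite possibly nothing went wrong, because the standard rotarod often misses cuprizone demyelination. I'd consider these in order:

1. The test is too insensitive. Mice can run well with a badly demyelinated corpus callosum, and ten per group only detects large effects. A complex wheel with irregularly spaced rungs is better, or try foot slips on a beam or ladder.

2. Demyelination was weak. Early weight loss suggests exposure but doesn't prove a lesion. Check the diet's age and storage, and whether the mice started at the usual eight to ten weeks. Pellets can underperform, so next time consider freshly mixed powdered chow, replaced every two days or so.

3. Noise hid a small deficit. Average three trials after equal training, and count passive rotations as falls.

Histology will tell you whether the model worked, so cut three or four brains per group before Monday. Stain matched levels of the caudal corpus callosum with Luxol fast blue or Black-Gold II. At five weeks, the loss should be obvious by eye.

If it is, switch the rest as planned and use histology as your recovery readout. If myelin looks intact, hold off, as you have no lesion to repair and probably need a rerun with fresh diet. If you can't stain in time, a sixth week on cuprizone is standard, provided your protocol allows it.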